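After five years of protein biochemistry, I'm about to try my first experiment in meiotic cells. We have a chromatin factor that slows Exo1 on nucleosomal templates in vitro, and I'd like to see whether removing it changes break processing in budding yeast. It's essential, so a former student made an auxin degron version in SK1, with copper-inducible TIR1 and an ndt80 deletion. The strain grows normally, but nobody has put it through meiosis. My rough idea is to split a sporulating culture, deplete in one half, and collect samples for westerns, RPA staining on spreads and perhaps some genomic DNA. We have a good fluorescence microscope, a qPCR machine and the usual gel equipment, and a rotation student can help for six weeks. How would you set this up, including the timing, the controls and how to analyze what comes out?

Splitting one culture is the right design. Aim to deplete after replication but before most breaks form, and make DNA your main resection readout, since RPA staining also depends on break number and turnover.

Spend two weeks on a pilot. Confirm that the diploid is homozygous for the degron and ndt80Δ and grows on glycerol. Grow it in YPA for about 14 hours, then transfer to supplemented 2% potassium acetate at OD600 near 2, shaking hard at 30°C in a flask ten times the culture volume. It won't make spores, so follow replication by flow cytometry and prophase by Zip1 staining. Try 50 µM copper sulfate at 2 hours and 1 to 2 mM IAA 30 minutes later, looking for about 90% loss within an hour on westerns of TCA extracts. Replication and breakage overlap across the population, so adjust the timing from this pilot.

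For the experiment, add copper, split into auxin and vehicle, and sample at 0 hours, the split, and 3, 4, 5 and 6 hours. Run three independent cultures. Include a no-TIR1 strain with both additions for drug effects, and an untagged strain to check that the tag is harmless.

Measure resection by restriction-protection qPCR, in which ssDNA escapes digestion, at sites roughly 0.3 to 3 kb from a strong hotspot. Include mock digests and a cold locus, and normalize to break frequency from a Southern. Wild-type tracts average about 800 nucleotides, so your model predicts more distal ssDNA. If signal is weak, dmc1Δ accumulates breaks, though it also hyperresects. For spreads, score RPA focus number and intensity on chromatin blind in 50 nuclei per sample at fixed settings. If large RPA clumps appear in DAPI-poor regions, score them separately, since they can form without resection and inflate nuclear totals. In that case, check the remaining signal against a rad50S version of your strain, which makes breaks but can't resect them. Analyze paired differences with cultures as the replicates.

Have the student validate primers during the pilot, and start crossing in nuclease-dead exo1-D173A now, since it should suppress any Exo1-dependent increase. Freeze spare cells for S1-seq, which can reveal shifts too small for qPCR.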